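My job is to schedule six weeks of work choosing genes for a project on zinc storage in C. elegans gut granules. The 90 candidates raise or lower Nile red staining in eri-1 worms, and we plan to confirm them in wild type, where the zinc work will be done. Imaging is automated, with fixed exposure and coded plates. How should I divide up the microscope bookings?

Scorer bias would ordinarily come up first, but coded plates and automated imaging leave it little room.

The timetable really hangs on our choosing candidates under a boosted treatment and using them under a normal one. When a response can move either way, a stronger or more widespread intervention may do something different in kind. In eri-1, RNAi depletes more severely and reaches normally resistant neurons, and either could plausibly turn a gene's effect around. A single confirmation pass in wild type would make those genes look like failures, and we could discard some of the strongest effects in the very strain we intend to use.

The enhanced strain doesn't merely magnify wild type. Many hits will fade, but I should reserve time for a handful that flip, taking one in twenty or more as a loose guide.

Weeks one and two go to both strains side by side, stage-matched, each normalised to its own empty vector, with pgp-2 and glo-3 as controls that should dim both. I'll sort hits into retained, weakened, unresolved and reversed, the last requiring confidence intervals on opposite sides of zero. Week three is for repeating the reversals and inspecting their images for arrest or gut damage. In week four I'll dilute their RNAi bacteria with empty vector in eri-1, where recovering the wild-type direction would implicate depth. The last two weeks stay booked for gut-restricted versus neuronal knockdown of any that dilution fails to explain.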